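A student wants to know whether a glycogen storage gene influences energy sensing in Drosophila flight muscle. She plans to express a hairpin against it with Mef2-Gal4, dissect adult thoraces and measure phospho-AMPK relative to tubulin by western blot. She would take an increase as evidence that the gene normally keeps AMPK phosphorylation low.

**What is the usual comparison, and what does it miss?**
Knockdowns are usually compared with driver-only flies, which express no hairpin and so cannot reveal a nonspecific response to expressing one.

**Does that happen in muscle?**
That is unsettled. In adult male heads, however, nSyb-Gal4 driving even a targetless hairpin roughly doubles phospho-AMPK.

**Where should she start?**
She should cross Mef2-Gal4 to a background-matched non-targeting hairpin and blot those thoraces beside driver-only samples to check for the effect. She should credit her gene only if the knockdown clearly exceeds that hairpin control.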